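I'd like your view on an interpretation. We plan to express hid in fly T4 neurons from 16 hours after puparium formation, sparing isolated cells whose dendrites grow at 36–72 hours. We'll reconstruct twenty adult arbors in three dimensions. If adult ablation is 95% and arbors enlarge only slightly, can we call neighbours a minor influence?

You'd be sizing an effect without knowing how complete the treatment was while it counted. Any untreated remainder carries on as before and blunts the contrast. Unmeasured coverage also misleads in mouse cortex, where small tracer injections miss the earliest-born neurons of one class, distorting its apparent birth dates.

Your overlooked group would be neighbours still present during growth. They probably continue restraining the survivors, so slight enlargement could conceal a strong influence.

Hid removal can take days. Provisionally expect half the membrane signal to remain at 72 hours, however empty the adults look. Add a driver starting near 0 hours, coexpress membrane GFP, and measure counterstain-normalised loss against stage-matched controls at 36, 54 and 72 hours. Base your estimate on the driver that clears most then while preserving the neuropil. Greater overgrowth with it would suggest masking by the slower one.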